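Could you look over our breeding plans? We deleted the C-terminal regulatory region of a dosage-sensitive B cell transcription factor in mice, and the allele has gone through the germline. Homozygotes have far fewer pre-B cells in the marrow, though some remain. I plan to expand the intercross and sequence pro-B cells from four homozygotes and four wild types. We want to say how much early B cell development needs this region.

Import a null allele before you expand. Losing a regulatory region can push the protein to two or three times normal, and your remaining pre-B cells might depend on that excess. The precedent is limited to one factor, so test it as follows.

1. Set up Δ/+ × +/− now, beside the intercross. A quarter of the pups will be Δ/−. Arrange a complete-loss reference too, conditional if necessary.

2. Hold the sequencing until you have run intracellular flow on stage-matched cells with an antibody recognizing a retained region. Using geometric means, compute R = (mutant − null)/(wild type − null).

3. Make the genotype closest to R = 1 your main mutant against +/+. If homozygotes are around twofold or above, that will probably be Δ/−. If Δ/− undershoots, also compare it with +/−.

4. Count pre-B cells in all groups. A deeper loss with less protein in Δ/−, while +/− stays nearly normal, points to compensation in homozygotes. Should Δ/− still overexpress, state that even its defect may be an underestimate.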